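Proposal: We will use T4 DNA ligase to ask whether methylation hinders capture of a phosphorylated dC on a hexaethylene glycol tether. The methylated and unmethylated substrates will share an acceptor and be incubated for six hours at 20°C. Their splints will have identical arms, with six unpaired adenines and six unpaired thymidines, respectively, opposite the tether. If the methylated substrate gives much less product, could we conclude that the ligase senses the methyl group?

Review: The two reactions differ in the segment that a flexible link has to bridge. Equal lengths need not make equal obstacles. Where both segments are overlong, a supple one can bulge aside and let the ends meet, while a stiff one keeps them separated.

Both spacers would span about 29 Å if stacked, well beyond the tether's customary 19 Å. The thymidines probably loop out, and the adenines probably don't. With unmethylated dC alone, this difference costs about fortyfold in product. Your methylated substrate has the unfavourable splint, so you could report strong discrimination even if the methyl group did nothing.

Unpaired adenines are a liability whenever the spacer exceeds the tether's reach. Give both substrates the same splint, with two thymidines opposite the tether, the length that fits best. Keep ATP at or below 33 µM and take early time points as well as the six-hour sample, because two reactions near completion can conceal different rates. Attribute a difference to methylation only if it persists on that shared two-thymidine splint.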